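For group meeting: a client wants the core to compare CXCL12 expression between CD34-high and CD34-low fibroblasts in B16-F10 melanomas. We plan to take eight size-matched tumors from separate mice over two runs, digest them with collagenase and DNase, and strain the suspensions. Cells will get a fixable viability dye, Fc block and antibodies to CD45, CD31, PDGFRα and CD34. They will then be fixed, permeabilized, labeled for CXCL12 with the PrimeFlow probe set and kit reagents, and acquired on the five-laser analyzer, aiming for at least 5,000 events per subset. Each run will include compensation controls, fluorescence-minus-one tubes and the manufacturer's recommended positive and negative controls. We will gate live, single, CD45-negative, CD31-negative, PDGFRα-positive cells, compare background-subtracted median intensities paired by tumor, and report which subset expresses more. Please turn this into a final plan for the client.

Fibroblasts are scarce in B16-F10 tumors, and the PrimeFlow washes lose cells, so we might miss 5,000 events in the smaller subset. That would probably cost little, since a median is reasonably stable with far fewer events and our replication comes from eight mice. Sensitivity seems a small risk too. Cxcl12 is usually an abundant transcript in fibroblasts, and the positive control probe will tell us whether hybridization worked.

Could we create a difference that isn't there? The subsets may differ in size and autofluorescence, and pigmented debris can add to the background problem. But our fluorescence-minus-one tubes carry the CD34 stain, so they already give each subset its own background, and the negative control covers nonspecific amplification. Endothelial cells would be the most misleading contaminant because they can express both CD34 and CXCL12, but the CD31 and PDGFRα gates should remove them. Melanoma cells leaking into the CD34-low gate could dilute its signal, though they should be largely PDGFRα-negative, and a median tolerates modest contamination.

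Digestion could trim surface epitopes or alter transcripts. Collagenase with DNase generally leaves these markers usable, however, and both subsets spend the same time in the same tube. We can't exclude unequal recovery, but nothing here suggests it would reverse their order. Pairing by tumor likewise keeps differences between the two runs from posing as a subset effect. The probe measures RNA, which suits a question about expression, especially for a chemokine that cells secrete rather than retain.

We'll go ahead as written. The client's plan will specify eight size-matched tumors over two runs, with the stated staining and controls, and a paired comparison of background-subtracted median intensities in CD34-high and CD34-low cells within the live, single, CD45-negative, CD31-negative, PDGFRα-positive gate. Our report will say which subset contains more Cxcl12 mRNA per cell, and by how much.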